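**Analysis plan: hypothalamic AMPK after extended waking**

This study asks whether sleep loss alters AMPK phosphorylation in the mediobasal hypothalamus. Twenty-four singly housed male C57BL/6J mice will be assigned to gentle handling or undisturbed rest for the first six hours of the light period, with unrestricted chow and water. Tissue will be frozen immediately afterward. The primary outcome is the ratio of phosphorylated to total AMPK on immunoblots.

Mice kept awake can shed roughly 5% of body weight despite available chow, so this ratio may reflect energy balance. Because responses vary between laboratories, we will first measure spillage-corrected intake and weight change from each animal's two-day, time-matched baseline.

Weight loss will trigger an additional undisturbed group, fasted to equal loss with sleep verified, since pair-feeding alone would not reproduce the deficit. Candidate sleep effects must differ from both controls.

Increased intake will trigger food withdrawal from both original groups. We will check weight regardless, as extra eating cannot rule out a deficit.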